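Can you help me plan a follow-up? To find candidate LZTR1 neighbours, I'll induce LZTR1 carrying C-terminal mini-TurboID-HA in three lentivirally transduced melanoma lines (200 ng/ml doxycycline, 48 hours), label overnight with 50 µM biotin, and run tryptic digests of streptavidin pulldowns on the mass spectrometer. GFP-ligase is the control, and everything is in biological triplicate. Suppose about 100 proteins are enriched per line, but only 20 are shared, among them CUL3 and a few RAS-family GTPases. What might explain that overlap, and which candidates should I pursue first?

Let's picture how a protein reaches all three lists: it must be expressed, come near the ligase and clear our cutoff every time. If a real neighbour passes with a rough probability of 60% per line, it passes in all three only about 22% of the time. Thresholds alone could therefore produce much of this pattern, with differences in protein abundance and bait expression adding to it. We should compare fold changes across lines before calling anything line-specific.

Could the shared twenty simply be background? Overnight labelling collects bystanders, and soluble GFP-ligase imperfectly controls for a bait that visits membranes. That could explain several abundant trafficking proteins or chaperones, but it is unlikely to select both CUL3 and RAS-family GTPases, the expected partners of this ubiquitin ligase adaptor. Their recovery also argues against the C-terminal tag having seriously disrupted LZTR1, although it doesn't prove that the fusion supports degradation.

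Our likeliest reading is a real core of LZTR1 neighbours, surrounded by weaker or context-dependent hits. We should use CUL3 as the positive control and pursue the GTPases first, especially RIT1 or MRAS if present, checking unique peptides before naming closely related RAS isoforms. Next come unfamiliar shared proteins with strong enrichment. We can test association by co-immunoprecipitation near endogenous expression, then ask whether LZTR1 knockout raises their abundance or half-life and re-expression reverses it. Repeating the labelling with brief MLN4924 treatment, which inhibits cullin ligases, could reveal substrates that were degraded too quickly to detect.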